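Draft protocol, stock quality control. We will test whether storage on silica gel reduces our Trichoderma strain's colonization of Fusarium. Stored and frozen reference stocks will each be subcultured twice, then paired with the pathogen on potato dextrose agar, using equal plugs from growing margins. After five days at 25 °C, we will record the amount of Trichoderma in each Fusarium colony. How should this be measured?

Comments. Poor spore survival is the obvious concern, but both stocks start as equal plugs of growing mycelium.

The harder matter is that we want an amount from something with depth. A view from above records how far growth extends, while leaving out its thickness and whatever lies underneath. Trichoderma can enter Fusarium along the agar, or cover the same area more densely. A weakened stock could therefore look like the reference and pass inspection.

Equal coverage does not establish equal colonization, so complete the protocol as follows.

1. Photograph each plate as a secondary record.
2. Collect everything within the Fusarium outline, including the overgrowth and the layer against the agar.
3. Weigh, freeze and homogenize each harvest, and extract DNA from a weighed portion.
4. Run absolute qPCR with Trichoderma-specific primers and tenfold dilutions of a known standard.
5. Scale to copies per colony, and compare log10 totals between stocks, using plates as replicates.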